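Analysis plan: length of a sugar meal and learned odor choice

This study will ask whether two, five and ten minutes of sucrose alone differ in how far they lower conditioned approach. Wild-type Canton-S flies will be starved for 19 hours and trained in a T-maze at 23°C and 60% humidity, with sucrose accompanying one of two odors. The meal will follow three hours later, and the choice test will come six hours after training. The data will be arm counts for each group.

All meals will be given in odor-free agar housing vials. This choice matters most, because in hungry Canton-S flies sucrose in such vials reduces or even abolishes learned approach at all three durations, while sucrose in T-maze training tubes leaves approach intact. Reusing the training tubes would leave us with no loss to compare. The responsible property of the vial has not been pinned down, so we will use one vial type throughout.

1. We will prepare 25 ml vials with 3 ml of 1% agar and line them with filter paper bearing dried sucrose. Control vials will have plain paper. Neither arabinose nor ordinary food will be substituted, since neither produces the loss. No odor will be added, since a novel odor prevents it.
2. For each duration, sucrose and control groups will enter their vials together and then return to sugar-free agar until testing.
3. Each group's score will be the count at the rewarded odor minus the count at the other odor, divided by the total. Two groups with opposite reward assignments will be averaged into one replicate. We will aim for ten replicates in each of the six conditions.
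4. We will confirm that plain-paper controls score above zero, since a loss can be measured only if controls remember.
5. We will estimate the loss at each duration as the control mean minus the sucrose mean, with a 95% confidence interval. The interaction between paper type and duration in a two-way analysis of variance will test whether those losses differ.
6. If no duration lowers the score, we will examine starvation, feeding and stray odors before describing the memory as resistant.

A learned neural response remains detectable an hour after this kind of re-exposure, so even a score of zero would not demonstrate erasure. We will report any decrease as reduced memory expression.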